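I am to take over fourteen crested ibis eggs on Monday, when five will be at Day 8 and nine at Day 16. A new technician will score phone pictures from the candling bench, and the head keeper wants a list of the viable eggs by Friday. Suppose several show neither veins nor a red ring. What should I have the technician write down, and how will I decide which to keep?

Veins and rings alone will not settle this. Ibis vessels show at around Days 13–20, so my younger group could be healthy without them. A missing ring is little comfort either, since uncontrolled observations indicate that these embryos also die without one.

What I most need recorded is the outline of the air cell at the blunt end. A sharp outline is a strong sign of life. It forms over Days 7–12, so blur in Monday's younger eggs establishes nothing, while blur in the older nine favors death or infertility.

We will photograph both ends daily, in the dark, with a heat-free lamp and in under 3 minutes per egg. The technician will have reference pictures and will log outline, vessels and sharp-end shadow. A solidly dark shadow with a clear border counts toward life.

With roughly one beginner's call in five or six going wrong, I will discard nothing on Monday. I will recandle older suspects through Thursday for stopped growth, shifting shadows and fluid entering the air cell on tilting. The younger five only reach Day 12 on Friday, so any still blurred will be listed as pending and stay in the incubator.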